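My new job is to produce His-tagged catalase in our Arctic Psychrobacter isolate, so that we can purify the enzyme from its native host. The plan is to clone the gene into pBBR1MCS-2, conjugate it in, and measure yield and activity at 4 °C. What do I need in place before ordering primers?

First I'll mate the empty vector into this very isolate and see whether I can recover it from verified Psychrobacter colonies. Anecdotally, it fails to establish in some strains despite its broad host range. It works in strain D2, though, and results vary between labs, so I need my own answer. If I can borrow pPS-BR, a shuttle with a native Psychrobacter replicon, I'll run it alongside. Should the plain vector establish, the catalase goes there. Otherwise I'll try the shuttle, keeping kanamycin in every culture through to harvest.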